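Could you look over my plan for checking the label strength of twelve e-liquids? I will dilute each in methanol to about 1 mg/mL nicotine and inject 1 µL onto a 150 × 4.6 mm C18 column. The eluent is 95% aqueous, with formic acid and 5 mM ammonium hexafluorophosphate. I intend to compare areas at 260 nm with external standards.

Dilute the e-liquids and standards in mobile phase instead. With so little hexafluorophosphate, your methanolic injection gives distorted nicotine peaks that change between runs, even though it occupies under 0.1% of the void volume. Mobile phase as the diluent keeps them reproducible. Should you need methanol, either raising the salt to 20 mM or injecting 0.5 µL also works.

Before running the products, overlay repeat injections of your top standard in the final diluent and at the final volume. Go ahead when the peaks are well shaped and both their outlines and areas agree.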